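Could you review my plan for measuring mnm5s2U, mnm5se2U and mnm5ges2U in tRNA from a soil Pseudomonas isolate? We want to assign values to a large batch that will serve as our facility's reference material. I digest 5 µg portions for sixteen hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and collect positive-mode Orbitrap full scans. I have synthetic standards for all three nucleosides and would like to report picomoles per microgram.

Expand your ion list before assigning values. This digestion can leave each target as free nucleoside, as a resistant dinucleotide with the neighboring uridine, and as an unidentified product 154 Da heavier than the nucleoside. Cleaving the dinucleotide apparently also generates that product, so a digest can look finished while your standard curves undercount.

1. Extract these protonated ions, subtracting 2.015 if you switch to negative mode.

| Target | Nucleoside | +154 form | Dinucleotide |
|---|---|---|---|
| mnm5s2U | 304.096 | about 458.1 | 610.121 |
| mnm5se2U | 352.041 | about 506.0 | 658.066 |
| mnm5ges2U | 440.221 | about 594.2 | 746.247 |

2. Inspect the entire gradient, since the forms may elute apart. The +154 shift is only nominal, so begin at ±0.2 and tighten around the mass you measure.

3. Accept a candidate if its isotope pattern fits, it gives modified-base fragments, and it is missing from a blank containing the enzymes without RNA.

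4. For each target, calculate total = A(free)/R(free) + A(+154)/R(+154) + A(dinucleotide)/R(dinucleotide), where A is peak area and R is area per picomole. Your standards supply only R(free). Using that value throughout makes the total semiquantitative.

5. Repeat at several enzyme doses and incubation times, checking that the total holds steady as the proportions change. Ideally, also digest a known quantity of an oligonucleotide carrying the modification. A nucleoside spike never has to be cut out of RNA, so it cannot test that step.

6. If the extra forms prove negligible, use your curves as planned. If they are substantial and you cannot calibrate them, validate a different digestion, give the free nucleoside as a lower bound, or report detection alone.

The evidence is qualitative and comes from negative-mode work in one laboratory. The product's structure, origin and abundance remain unsettled, so apply no fixed correction, and repeat these checks for any replacement enzymes.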